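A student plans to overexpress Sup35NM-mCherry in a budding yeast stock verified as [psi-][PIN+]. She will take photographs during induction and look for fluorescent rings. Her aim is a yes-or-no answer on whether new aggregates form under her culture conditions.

**What would most people do first?**

They would look for rings and read them as new aggregation.

**When does this reporter mislead, and is that the case here?**

It misleads when used to detect existing [PSI+], because those cells usually look diffuse. That job calls for Sup35NM-GFP and a known positive control. Her cells start as [psi-][PIN+], however, and newly forming rings are visible with mCherry.

**How should she proceed?**

She should keep her construct, image as planned, and report any rings as qualitative evidence that new aggregates formed.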